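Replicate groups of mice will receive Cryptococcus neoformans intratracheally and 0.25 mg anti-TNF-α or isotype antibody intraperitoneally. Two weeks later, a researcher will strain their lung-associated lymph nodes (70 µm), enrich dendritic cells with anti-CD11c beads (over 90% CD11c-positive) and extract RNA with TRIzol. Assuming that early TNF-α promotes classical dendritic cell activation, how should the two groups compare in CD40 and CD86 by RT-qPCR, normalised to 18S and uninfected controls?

CD40 and CD86 transcripts should both be lower after anti-TNF-α. Isotype-treated mice should show induction above uninfected controls, whereas neutralising early TNF-α should blunt that rise.

Other cells carried through enrichment, especially B cells, also express these genes. However, CD11c-negative cells make up under a tenth of each preparation, and both groups are processed alike. To create a substantial difference, they would need far more of these transcripts per cell than activated dendritic cells, which express both strongly, and would also have to differ between treatments. That is unlikely.

The expected reading therefore holds: lower CD40 and CD86 in the anti-TNF-α group indicate weaker classical dendritic cell activation.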